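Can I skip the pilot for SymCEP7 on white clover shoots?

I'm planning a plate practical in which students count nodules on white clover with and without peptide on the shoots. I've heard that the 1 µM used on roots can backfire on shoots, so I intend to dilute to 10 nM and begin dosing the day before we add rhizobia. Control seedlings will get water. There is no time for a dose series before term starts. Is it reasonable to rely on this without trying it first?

Best answer: Yes. SymCEP7 at 10 nM promotes nodulation in white clover when shoot dosing starts a day before inoculation. Your species, peptide, concentration and start time all match a treatment that is known to work.

The warning you heard comes from plate-grown Medicago, where 1 µM raises nodule number through the roots but lowers it through the cotyledon petioles. Whether clover shares that reversal hasn't been established, but you don't need to settle that to use 10 nM.

Make the working solution in sterile water and filter sterilize it. If you start from 1 µM, mix 100 µl with 9.9 ml of water. Grow the seedlings on nitrogen-free agar with their shoots clear of the surface, so that the drops stay where the students put them. A workable routine is to place 10 µl on the cotyledon petioles the day before inoculation, then restore the drop to 10 µl daily for five days. Handle the water controls identically, and schedule the class count for two weeks after inoculation.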